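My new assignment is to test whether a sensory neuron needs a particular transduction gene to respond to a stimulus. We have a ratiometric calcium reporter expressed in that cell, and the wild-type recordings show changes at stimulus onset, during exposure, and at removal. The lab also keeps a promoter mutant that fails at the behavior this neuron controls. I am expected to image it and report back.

The behavioral failure does not tell me how much gene function remains in this cell. If the mutant responds, I cannot tell a dispensable gene from an incomplete loss. I therefore need a true null carrying the same reporter. Worm AFD neurons are the warning here, since their late CO2 rise is exaggerated in the promoter mutant tax-2(p694) and missing in the null tax-2(ot25).

Next I should look up what drives our reporter. If that promoter depends on my gene, as gcy-8 does on tax-2, the null will be dim. I will genotype faint animals instead of discarding them, measure resting brightness, and match control exposures to each mutant.

I will set windows from the wild-type traces and give every phase its own (Rf − R0)/R0, where R0 is the preceding baseline ratio and Rf is the ratio during that phase. One average could cancel opposing changes, and one peak would describe only the largest.

Shared defects will be my firmest findings, provided a normal signal would clear the noise. If the alleles disagree, I will propose cell-specific rescue before offering a cause.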